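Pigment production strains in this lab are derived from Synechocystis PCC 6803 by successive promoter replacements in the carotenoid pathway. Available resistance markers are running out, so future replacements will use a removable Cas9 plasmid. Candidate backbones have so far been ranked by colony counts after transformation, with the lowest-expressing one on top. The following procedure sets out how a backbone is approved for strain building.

1. Do not approve on colony counts alone. A backbone that barely makes Cas9 transforms beautifully but may never convert all of the roughly twenty chromosomes.
2. Include Ptrc–5′ UTR–constant region–riboswitch B–Cas9 as the reference. It couples ample induced expression to low leak. PconII tends to supply too little, and riboswitch C sacrifices output without being tight.
3. Confirm that uninduced transformation approaches that of a vector expressing no Cas9, because a large shortfall signals leak.
4. Count colonies from dilutions on 0 and 0.25 mM theophylline. Strong killing indicates that cutting turns on.
5. Genotype green survivors after 10–14 days. Calculate yield as (induced count ÷ uninduced count) × fraction edited, correcting counts for dilution, and prefer the highest. Use your actual replacement, because efficiency varies by edit and few loci have been examined.
6. Require PnrsB driving LVA-tagged MazF, and confirm loss on nickel before the next replacement. Simply dropping the antibiotic seldom clears an RSF1010 plasmid.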